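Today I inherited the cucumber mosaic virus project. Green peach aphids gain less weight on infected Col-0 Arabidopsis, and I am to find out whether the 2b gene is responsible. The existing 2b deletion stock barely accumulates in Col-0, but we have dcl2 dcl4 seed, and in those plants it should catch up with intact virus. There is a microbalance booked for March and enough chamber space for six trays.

My first thought was to fill the chamber with mutants and compare weights. But removing those Dicers might change why the aphids do badly. With fewer small RNAs to bind, 2b could be free to act elsewhere, making plants toxic where they would normally just discourage feeding. The balance might read the same either way.

So infected Col-0 has to be my reference, and both genotypes get mock, intact and deletion inoculations, with titers verified. For each, I will weigh 24 or more day-old nymphs, reweigh after five days, and divide the change in log weight by five. Next I will move them to uninfected Col-0 and see whether their growth rate matches that of mocks moved from the same genotype. I must also book the electrical penetration rig for about 15 other adults per treatment, 12 hours each.

I will score reduced phloem feeding plus recovery as deterrence, and normal or greater feeding without recovery as probable toxicity. Mixed outcomes get no label.

If the deletion virus in dcl2 dcl4 matches my reference mechanism, 2b is unnecessary as its trigger, though it may help through accumulation. Anything 2b does only in the mutant cannot explain ordinary infection.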